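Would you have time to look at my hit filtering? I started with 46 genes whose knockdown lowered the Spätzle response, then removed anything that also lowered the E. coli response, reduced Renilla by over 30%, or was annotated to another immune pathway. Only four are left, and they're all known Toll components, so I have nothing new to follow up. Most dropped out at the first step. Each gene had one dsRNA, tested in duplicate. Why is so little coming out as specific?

My best bet is that the E. coli filter is discarding real hits. Toll and Imd both end in NF-κB factors and can share cofactors, so lowering both responses doesn't make a gene an artefact. In S2 cells, Spätzle induction of Drosomycin can also need Relish itself, so your filter could remove Relish and its partners. If any decrease counted, noise alone could also remove about half of your Toll-specific genes. Recovering four known components suggests the screen itself works.

Before repeating anything, plot Spätzle against E. coli responses for all 46, as percentages of the GFP control. Genes much more affected with Spätzle are your Toll candidates, while those on the diagonal with healthy Renilla may be shared regulators. Check where any MyD88 control falls, because if it fails the filter, the counterscreen isn't separating the pathways. If both assays used Drosomycin, which also responds to Imd, use Diptericin or Attacin for E. coli.

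I'd drop the annotation filter, since a role elsewhere doesn't exclude one in Toll, and inspect raw values for borderline Renilla failures.

Then retest the best 15 to 20 with a second, non-overlapping dsRNA, since some will be off-target hits. Run both stimuli side by side in triplicate on three days, with GFP, MyD88 and Imd controls, and confirm survivors by qPCR of endogenous Drosomycin. The Relish requirement varies between labs, so include Relish dsRNA to check it in your cells. If candidates still lower both responses equally, follow up the strongest as shared regulators.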